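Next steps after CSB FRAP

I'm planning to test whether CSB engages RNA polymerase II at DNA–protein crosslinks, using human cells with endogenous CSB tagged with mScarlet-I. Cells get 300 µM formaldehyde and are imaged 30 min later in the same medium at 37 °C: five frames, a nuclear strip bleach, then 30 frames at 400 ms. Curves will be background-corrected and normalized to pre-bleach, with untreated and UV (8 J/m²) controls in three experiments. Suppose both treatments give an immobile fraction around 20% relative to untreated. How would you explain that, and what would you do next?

Roughly an extra fifth of CSB stays bound throughout the 12-second recovery. Could formaldehyde simply be fixing it in place? At 300 µM, or about 0.001%, the dose is roughly a thousandfold below that used for chromatin fixation. Sparse crosslinks can stall polymerases travelling along genes, but are very unlikely to tether a fifth of a mobile protein directly.

The best explanation is therefore that CSB binds polymerase II stalled at DNA–protein crosslinks, as it does at UV lesions. Next, pretreat with a transcription inhibitor such as flavopiridol, which should largely abolish both immobile fractions, and immunoprecipitate CSB to confirm increased association with elongating polymerase II.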